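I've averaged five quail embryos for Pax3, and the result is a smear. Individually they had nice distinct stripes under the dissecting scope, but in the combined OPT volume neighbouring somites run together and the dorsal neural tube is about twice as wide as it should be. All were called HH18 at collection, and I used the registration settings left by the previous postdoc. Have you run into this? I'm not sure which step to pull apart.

I'd pull apart the registration first. Somites are repeated, similar shapes, so an alignment can look good overall while being half a segment out, which fills in the gaps when you average. The doubled neural tube width fits too, because trunks with different curves and twists won't share a midline. The inherited settings may be only rigid or affine, or tuned for another stage or voxel size.

The quickest test is to open each reconstruction before registration, then after it, and finally overlay pairs in different colours. If individuals stay sharp but don't coincide, it's alignment or staging. If they become distorted after registration, check voxel sizes and reduce the warping. If they're blurred from the outset, it's the scan or reconstruction.

For alignment, crop to the trunk region you need and register on the anatomy channel, so you aren't forcing the Pax3 patterns to agree. Run rigid, then affine, then a gentle nonrigid step. Anchor it with landmarks along the neural tube and on both sides at every second or third somite, matched by somite number. A final control point spacing of one to two somite lengths is a reasonable start. Get two embryos working before adding the rest.

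Staging is the next suspect. HH18 spans roughly 30 to 36 somites, so your five may not have the same segments to match. Count them in your photographs or scans, group embryos within about one somite of each other, and use a middle one as the reference. Avoid matching from the tail, where new somites are being added.

If the individual reconstructions are blurred, doubled edges suggest a wrong rotation axis, which you can correct by reconstructing the existing projections again. Streaks around very dark regions suggest overstaining, which needs a shorter colour reaction next time.

Should the average still smear, show one representative embryo and report measurements by somite number across all five. That's a perfectly sound way to present a segmental pattern.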